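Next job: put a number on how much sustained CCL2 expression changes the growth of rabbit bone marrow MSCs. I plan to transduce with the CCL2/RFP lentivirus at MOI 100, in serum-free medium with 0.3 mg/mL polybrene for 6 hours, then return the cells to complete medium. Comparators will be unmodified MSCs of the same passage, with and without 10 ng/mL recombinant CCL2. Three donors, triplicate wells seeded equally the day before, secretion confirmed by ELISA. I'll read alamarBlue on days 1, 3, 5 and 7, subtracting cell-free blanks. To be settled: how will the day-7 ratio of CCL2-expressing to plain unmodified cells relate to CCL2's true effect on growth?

Let's put the doses side by side. Polybrene at 0.3 mg/mL is 300 µg/mL, against a usual 4–8 µg/mL, so we are roughly 40 to 75 times higher. This polycation binds and damages membranes, and even ordinary doses can slow MSC proliferation well after washout. Six hours is ample for binding and uptake, especially without serum proteins to absorb some. Neither comparator receives this treatment.

Now we compare effect sizes. As a rough illustration, CCL2 might change day-7 cell number by a few tens of percent. Losing half the cells at transduction would halve our ratio by itself. Stretching doubling time from two days to three would cut it by more than half again over a week. At this dose, damage on that scale or worse is likely. Equal seeding the previous day doesn't protect us, and normalising to day 1 removes initial loss but not continuing slow growth.

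The virus at MOI 100 and RFP expression could add a burden too, though probably a smaller one than this much polybrene. We could also see healthy controls reach confluence or exhaust the alamarBlue by day 7. That would compress the gap without making the ratio valid. The ELISA confirms secretion but separates none of these effects.

So we should expect the day-7 ratio to fall well below CCL2's true effect, probably below one, making a neutral or mildly stimulatory protein look inhibitory. We should first check whether 0.3 mg/mL is a stock concentration or a unit error, then titrate down to a few µg/mL or try protamine sulfate. Our denominator should be RFP-only transduced cells with matched MOI, additive and serum-free exposure. After recovery, we reseed equal viable numbers and confirm subconfluent alamarBlue readings with cell counts. The recombinant arm remains a useful check on responsiveness to 10 ng/mL, but cannot correct the original ratio.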